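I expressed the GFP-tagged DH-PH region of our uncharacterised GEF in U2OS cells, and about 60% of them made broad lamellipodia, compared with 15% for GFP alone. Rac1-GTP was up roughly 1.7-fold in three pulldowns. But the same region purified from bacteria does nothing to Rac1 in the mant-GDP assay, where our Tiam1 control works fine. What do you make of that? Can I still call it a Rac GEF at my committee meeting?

I'd call it a candidate Rac GEF, and say that its DH-PH region increases Rac1 activity and lamellipodia in cells. Your data support that, but don't yet show direct exchange.

My first suspicion is that the bacterial protein is poorly folded or lacks something that cells supply, such as phosphorylation, lipids or a partner. Tiam1 validates your Rac1 and assay, but not your fragment. The other main possibility is that it activates RhoG or Cdc42, either of which can raise Rac1-GTP indirectly. It could also simply be a weak GEF.

The quickest test is to run the same prep against Rac1, Cdc42 and RhoG, titrating up to several micromolar GEF and following exchange for 30 to 60 minutes. Activity on any of them shows that the protein is functional. If all are flat, check for aggregation by gel filtration, then try longer construct boundaries or protein purified from HEK293T cells, bearing in mind that another GEF could copurify.

In parallel, mutate conserved GTPase-contacting residues in the DH domain and repeat the cell assays at matched expression. Loss of both effects would argue that exchange activity is needed, and the mutant doubles as your control for the mammalian prep. If the mutant still raises Rac1-GTP above GFP alone, your fragment may be freeing endogenous GEFs from myosin II, which can bind and inhibit their DH domains. Evidence for this is mixed, so check in your cells whether the fragment reduces myosin co-immunoprecipitation with an endogenous GEF such as βPIX. Show the committee the negative result alongside this plan.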